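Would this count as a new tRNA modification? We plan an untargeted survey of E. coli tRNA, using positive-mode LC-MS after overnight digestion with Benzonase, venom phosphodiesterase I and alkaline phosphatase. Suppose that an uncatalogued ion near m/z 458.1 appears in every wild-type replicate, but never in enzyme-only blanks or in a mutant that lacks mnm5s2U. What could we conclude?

Best answer: You would be inferring what a sample originally held from what emerges after enzymatic processing. Enzymes acting on an unusual substrate can create extra species, inflating the apparent variety. In PCR of the plant bZIP60 message, wholly unspliced template yields a small, reproducible peak of spliced size, probably because a double hairpin is miscopied. Template-free controls stay clean, since the artifact needs the real substrate.

Your blank and mutant have the same weakness, as both lack mnm5s2U. You could end up announcing a new modification while undercounting an old one.

In fact, this digestion can release some mnm5s2U as a product 154 Da heavier, at just your mass. It apparently arises when a resistant dinucleotide is cleaved, though its structure is unknown and the evidence is limited. Your result would therefore not establish a new modification.

Digest a synthetic oligonucleotide containing mnm5s2U alongside your samples. A peak with matching retention time and fragments would show that the procedure can make your ion. Spiking free nucleoside won't test this. Once confirmed, count it toward mnm5s2U with the 304.096 and 610.121 ions, even if that last, dinucleotide peak is tiny, and call the total semiquantitative unless each form is calibrated.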